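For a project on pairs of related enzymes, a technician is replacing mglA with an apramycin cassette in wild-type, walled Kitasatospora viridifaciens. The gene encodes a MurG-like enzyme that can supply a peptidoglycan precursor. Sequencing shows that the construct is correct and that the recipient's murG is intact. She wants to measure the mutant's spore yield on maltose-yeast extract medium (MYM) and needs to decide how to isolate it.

Select directly on MYM, as usual. This follows from what a cell must do to be counted as a mutant.

A mutant colony appears only if the construct arrives, both crossovers occur, and the cell survives losing the gene. The expected count is therefore roughly:

recipients × delivery probability × replacement probability × probability of establishment.

Later growth tests say little about the last factor, because they use only cells that have already become established. When murG is deleted and MglA must take over, that factor can be near zero on MYM, although established mutants grow well there. That deletion calls for selection on high-sucrose L-phase medium (LPMA), followed by transfer to MYM.

Here murG stays intact, so the usual enzyme keeps working and no backup has to take over. Deletion of mglA alone is readily recovered on MYM, and sucrose would add needless osmotic stress.

She should select with apramycin, restreak, and keep resistant colonies that have lost the backbone marker. After excluding intact mglA by PCR, she can compare independent isolates with the parent.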